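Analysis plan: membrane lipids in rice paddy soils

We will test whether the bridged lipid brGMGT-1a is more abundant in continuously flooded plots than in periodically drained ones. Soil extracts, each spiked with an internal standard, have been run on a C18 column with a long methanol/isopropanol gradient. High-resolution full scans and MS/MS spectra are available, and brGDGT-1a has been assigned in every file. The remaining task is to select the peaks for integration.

We will search m/z 1019.994 (±3 ppm) just after brGDGT-1a, expecting two maxima about 0.4 and 0.7 minutes later. Bridged isoprenoid tetraethers precede their unbridged counterparts on C18, but an early window based on that analogy would probably miss this branched compound. Because the offsets rest on one method and marine material, we will also inspect the whole trace and measure them using a characterised extract. Both peaks will be integrated if MS/MS shows suppressed loss of a whole alkyl chain, which distinguishes brGMGT-1a from its isomer brGDGT-1b.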